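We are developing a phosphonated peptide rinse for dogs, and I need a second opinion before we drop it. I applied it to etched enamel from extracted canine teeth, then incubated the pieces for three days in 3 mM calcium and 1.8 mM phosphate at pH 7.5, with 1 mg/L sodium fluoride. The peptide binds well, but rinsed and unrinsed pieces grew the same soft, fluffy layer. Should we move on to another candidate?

Keep the candidate until it has had about six days in artificial saliva. Your solution is so supersaturated that mineral probably precipitates unaided and collects everywhere, which would make good and useless rinses look identical. That much fluoride cannot be relied on to impose order.

Choose a saliva of known composition and incubate it alone for a day at 37 °C. If it throws sediment or its 405 nm extinction rises, decrease the pH, calcium or phosphate and try again.

Now compare your peptide with its unmodified parent and with no rinse, aiming for little deposition on those controls. Supply new medium every day, and examine teeth halfway through and at the end. Success means oriented crystals continuous with the enamel in cross-section, backed by nanoindentation recovery, (treated − etched)/(sound − etched). Should only the candidate produce a thin oriented layer, keep incubating.

Support for this approach is narrow and may not extend to dog teeth, so include your original buffer to see whether the medium changes the answer.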